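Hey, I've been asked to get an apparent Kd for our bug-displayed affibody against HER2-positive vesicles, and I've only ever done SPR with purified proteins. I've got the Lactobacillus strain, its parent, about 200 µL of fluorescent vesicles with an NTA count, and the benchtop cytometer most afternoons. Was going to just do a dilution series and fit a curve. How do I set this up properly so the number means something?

A dilution series is right, but vesicles bind multivalently, so you'll measure avidity, which isn't comparable with SPR.

Try eight threefold dilutions plus a blank on both strains, using about 10⁵ cells in 50 µL PBS with 1% BSA. Starting with 10 µL stock per top tube uses 30 µL per run, leaving enough for a pilot and three repeats. Incubate cold, comparing two and four hours to check equilibrium, wash once and read promptly. If the parent binds appreciably, its lectins may be catching vesicle glycans, which BSA won't block. Try 50 mM methyl-α-D-mannopyranoside as a competitor, keeping it for both strains if background falls.

Subtract the parent's median fluorescence and fit a one-site curve against particle concentration (6 × 10⁸/mL is 1 pM). Without a plateau, report only a lower limit.

The main trap is vesicle depletion, so repeat with threefold fewer cells and keep reducing if the midpoint shifts. Check specificity by competing with soluble HER2 or free affibody.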